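How can a fixed window stop showing the same thing? I've been reading about young minipigs, whose skulls remodel while the brain tilts beneath. Labelled cortex near the outer edge of a skull opening can lie under bone months later, as though expression had failed. Whenever the part in view changes, we risk reporting that the object did.

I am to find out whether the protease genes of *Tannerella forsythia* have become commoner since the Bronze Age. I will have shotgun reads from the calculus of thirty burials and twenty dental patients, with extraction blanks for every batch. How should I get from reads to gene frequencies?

My window would be whatever reads a reference attracts, and nothing keeps that framing one species in both eras. Like the hidden label, a gene could seem missing because I was looking at something else.

In this genus the substitute is known. *Candidatus* Tannerella abscondita is frequent in old calculus, maps to *T. forsythia*, and has neither prtH nor forsylisin. I'd announce a gain of virulence, although ancient *T. forsythia* already had both.

The surgeon finds the place again by blood vessels, and my landmarks must be whole genomes. I'll assemble each sample de novo, cluster the bins with genomes from the entire genus at 95% average nucleotide identity, and check that the clusters form clades. Then I'll pick references and count genes within each species, confirming absences by read mapping, since forsylisin assembles unreliably.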